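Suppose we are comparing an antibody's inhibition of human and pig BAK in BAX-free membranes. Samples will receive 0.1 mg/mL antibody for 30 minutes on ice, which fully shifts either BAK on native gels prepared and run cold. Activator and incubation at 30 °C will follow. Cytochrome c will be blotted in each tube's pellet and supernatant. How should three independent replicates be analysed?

Unequal detection of pig and human cytochrome c is no obstacle, because each supernatant can be compared with its own pellet.

The design does put unlike candidates through one treatment, which can understate whichever is less suited to it. Stem-cell-derived lung cells, for instance, lose identity markers when grown with the fibroblasts that primary cells require. With antibodies, a slowly binding ortholog can remain free on ice and escape inhibition unless warmed before activation. But that requires unfinished binding, and here both targets are fully bound in the cold.

Keep the ice incubation. For each tube, divide the supernatant signal by the sum of supernatant and pellet, and subtract the fraction released without activator. Calculate percentage inhibition against the matching antibody-free sample, then report all three values and their mean for each species.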